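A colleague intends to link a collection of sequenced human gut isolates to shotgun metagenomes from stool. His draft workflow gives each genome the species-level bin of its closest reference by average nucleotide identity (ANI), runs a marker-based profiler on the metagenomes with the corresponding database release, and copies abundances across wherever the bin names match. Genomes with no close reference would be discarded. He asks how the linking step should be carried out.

The draft assumes that two classifiers sharing a set of names will use them alike. Usually they do, but a marker-based profiler can consistently report gut isolates from one ANI bin under another, even with the corresponding release. Copying by name can then produce a false absence or the wrong bin's abundance. The evidence is limited to one MetaPhlAn4 database, and neither the frequency nor the cause is settled. He can find any affected bins in his own collection as follows.

1. Compare each genome by FastANI with every bin's centroid, using a representative where there is no centroid. Provisionally accept the best hit above 94% identity and 30% alignment. This allows for species a little broader than the usual 95% boundary, at the price of up to 10–12% divergence inside a bin.

2. Select genomes at random from every bin, and add all those that failed the cutoff. Simulate reads from each, for example with ART (`-ss HS25`). Three to five genomes per bin at tenfold coverage is a place to start, though it has not been validated.

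3. Profile each genome's reads separately, using the same software version, database and settings as for the stool. This matters most, because the aim is to learn what that exact pipeline reports.

4. Compare the two labels and keep those that agree. If all sampled members return one alternative, relabel the entire bin, recognising that the sample could miss a discordant minority. If they differ, begin by profiling every member, looking for contamination and deciding genome by genome.

5. Assign the cutoff failures their profiler labels, discarding only genomes that neither method places. If an ANI-labelled isolate is not detected in its own reads, enter its abundance as unknown instead of zero.

This is a workable procedure with a modest computing cost, although its downstream benefit is unproven. A changed label forecasts the profiler's output and does not establish the isolate's species. He should add the check to his workflow and copy abundances by profiler label.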